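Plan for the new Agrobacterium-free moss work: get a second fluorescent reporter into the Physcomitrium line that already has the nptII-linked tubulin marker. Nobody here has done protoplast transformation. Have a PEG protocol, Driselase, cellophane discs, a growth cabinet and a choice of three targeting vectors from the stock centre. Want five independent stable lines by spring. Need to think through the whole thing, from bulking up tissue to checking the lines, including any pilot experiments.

I'll use PEG transformation with a neutral-locus targeting vector carrying hygromycin resistance, since nptII rules out G418. Zeocin is my fallback. Among the three vectors, I need a locus the tubulin marker doesn't occupy and a distinguishable fluorophore. I should allow four to five months, including one repeat.

- I'll blend protonema weekly onto cellophane over BCDAT at 25 °C, building up to four to six plates per transformation, harvested at five to seven days.
- Meanwhile, I'll run a kill curve on my line at 10 to 50 µg/mL hygromycin, expecting to use about 25. I'll also pilot protoplast regeneration without DNA, then transient expression of the circular reporter, scored at 48 hours.
- For protoplasts, I'll digest in 1% Driselase in 8.5% mannitol for 30 to 60 minutes, filter, and wash twice with gentle spins.
- Each transformation gets about 5 × 10^5 protoplasts and 15 to 30 µg of DNA cut outside the homology arms, followed by PEG and five minutes at 45 °C. I'll run four to six, plus a no-DNA control.
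- After five to seven days on cellophane over mannitol regeneration medium with calcium, I'll move the discs to selection for a week, off for two weeks, then back on. The break lets unintegrated DNA be lost.
- I'll pick 30 to 50 survivors, tracking their source tubes to ensure independence, and check both fluorescent signals, both integration junctions and loss of the intact locus. Copy number needs qPCR, since tandem insertions are common. Flow cytometry will catch polyploids from PEG fusion.

If regeneration is poor, I'll try younger tissue, shorter digestion and gentler pipetting. If regeneration is good but transient expression is absent, I'll make fresh PEG and clean up the DNA. If targeting is poor, Cas9 cutting at the locus is the next step. Before keeping my five lines, I'll compare their growth and microtubules with the parent's and store backups cold.

I still need hygromycin and sterile cell strainers, and can start bulking tissue now.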